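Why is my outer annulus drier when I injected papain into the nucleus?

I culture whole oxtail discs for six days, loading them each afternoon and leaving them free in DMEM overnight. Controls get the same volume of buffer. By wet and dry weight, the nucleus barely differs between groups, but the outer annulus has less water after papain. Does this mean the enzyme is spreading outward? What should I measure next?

Measure fresh discs from the same animals. Control outer annulus can take up water in culture, leaving papain discs looking dry even when they are close to the native value. With only two cultured groups, you cannot tell which one shifted.

1. Run a pilot of fresh versus buffer-injected discs to check for swelling and estimate your sample size. The evidence is slim and other labs get mixed results. Confinement, continuous loading or a different osmolarity might alter or remove the effect.

2. Decide in advance how small a difference will count as a match.

3. Randomize the discs of every tail to day 0, buffer and papain. This is the step that matters most. Process day 0 discs on the day you dissect, and wash everything identically because rinsing may add water.

4. Collect the cultured discs at one point in the cycle. A morning harvest measures hydration after overnight recovery.

5. Take about 50 mg apiece of outer annulus, inner annulus and nucleus. Pooling could hide swelling confined to the outer region.

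6. Weigh at once, lyophilize until the mass is stable, and compute water (%) = 100 × (wet − dry)/wet.

7. Within each region, estimate buffer minus day 0, papain minus day 0, and papain minus buffer. Include animal in the analysis and adjust the confidence intervals for multiple comparisons.

8. Read the gap against day 0. Papain below it supports dehydration. Buffer above it, with the papain-minus-day-0 interval inside your margin, means papain discs lacked the culture swelling, which does not establish protection. Buffer above and papain below means both contributed.

9. Assay glycosaminoglycan in the dried pieces and the medium to confirm digestion.

That last step addresses your question about spreading. An outer annulus water gap can occur without detectable local glycosaminoglycan loss. Conversely, a nucleus can lose around half its glycosaminoglycan and hardly change in hydration after free swelling.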